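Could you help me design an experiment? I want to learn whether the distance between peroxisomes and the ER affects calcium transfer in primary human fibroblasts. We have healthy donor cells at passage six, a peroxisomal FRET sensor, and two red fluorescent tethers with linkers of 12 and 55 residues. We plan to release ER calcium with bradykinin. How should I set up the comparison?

Start from the fact that you are adding something your cells already make. When a system has its own supply, changing yours may do little, however much the thing matters. Pharmacologists face this possibility when an inhibitor of a lipid-making enzyme seems weak in cultured cells, perhaps because the serum provides the lipid anyway.

Your built-in supply is ACBD5, the protein that naturally ties peroxisomes to the ER. Its contacts could carry enough calcium to make a poor tether resemble a good one, and you would dismiss spacing too early. In HeLa cells, two tethers can both raise uptake yet differ in restoring it after ACBD5 depletion. For fibroblasts, that is a suspicion worth a pilot.

Test each tether and a non-bridging control with both control and ACBD5 siRNA. Start with siRNA 72 hours before imaging and plasmids 24 hours before, and confirm depletion by immunoblot. Equal expression won't isolate spacing, because a linker can also alter how much tether reaches peroxisomes and where they sit. Compare cells with similar peroxisomal tether signal and similar peroxisome distances from the nucleus, and measure the gaps by electron microscopy before attributing anything to their width.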